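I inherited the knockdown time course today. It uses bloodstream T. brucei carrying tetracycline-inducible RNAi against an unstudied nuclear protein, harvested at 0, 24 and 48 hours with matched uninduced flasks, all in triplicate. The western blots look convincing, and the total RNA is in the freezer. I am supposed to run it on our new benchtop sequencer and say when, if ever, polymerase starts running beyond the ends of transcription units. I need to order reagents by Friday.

The routine choice would be rRNA depletion alone, on the assumption that it sees everything poly(A) selection sees, but that could give me a flat time course despite a real defect. Depletion brings along roughly 10 to 100 times as much normal antisense, which probably buries small responsive populations. The observed fold change is 1 + f(k − 1), where f is the responding share and k is its rise. If 1% rises tenfold, I see 1.09-fold. Neither extra time points nor a new sequencer will enlarge that.

Could I just switch to poly(A)? That would reveal local peaks like those caused by base J loss, but I would then miss an H4v-like defect, where depleted libraries show up to about twice the antisense across whole units. I don't know which kind this protein might cause, so I need both kits.

I will split every replicate at every time into a stranded oligo(dT) library and a stranded, random-primed depleted library. If I can borrow the RNA, a J-null line will be my positive control for the former and an H4v knockout for the latter.

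Then I will count each strand across the chromosomes in 5 kb windows moved by 1 kb, going wider where counts are thin. Unit direction defines antisense, so head-to-tail readthrough won't appear there. I will scale to reads per million mapped reads, since scaling to total antisense or unit interiors would cancel a general rise. Each ratio will be induced over uninduced for the same time and preparation.

With boundaries marked on the plots, I will score terminal peaks and whole-unit shifts independently. I also need to verify stable sense coverage and compare uninduced antisense between kits, because that background range is only approximate.

My report will give an onset for each RNA fraction. If only poly(A) RNA responds, altered processing or stability stays possible until we measure nascent transcripts.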